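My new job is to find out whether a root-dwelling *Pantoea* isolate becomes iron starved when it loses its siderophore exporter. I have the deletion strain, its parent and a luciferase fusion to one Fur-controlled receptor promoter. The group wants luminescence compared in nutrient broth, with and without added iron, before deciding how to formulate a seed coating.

Normally I'd call a bright signal that iron suppresses starvation, but envelope stress could give that too. In RND-deficient *Vibrio cholerae*, CpxR elevates *hutA* while other Fur targets barely move, and iron turns Cpx off. Whether that extends to *Pantoea* needs checking, and I can check without knowing how a siderophore might provoke Cpx. I'll compare several Fur targets, confirm that dipyridyl induces them, and assay any raised one in parent, mutant and both *cpxR* derivatives. A shared rise sends me after iron limitation, while a lone rise requiring *cpxR* means I replace this reporter.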